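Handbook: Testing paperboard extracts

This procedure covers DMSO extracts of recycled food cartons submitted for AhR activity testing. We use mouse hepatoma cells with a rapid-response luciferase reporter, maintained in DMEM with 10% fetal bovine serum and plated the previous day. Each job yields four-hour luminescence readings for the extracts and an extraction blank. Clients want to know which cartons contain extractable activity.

1. Take off the growth medium, rinse, and dose in warm phosphate-buffered saline (PBS) without calcium or magnesium. DMEM can produce a background hundreds of times higher, concealing weak extracts. Dark storage does not prevent this, and bovine serum suppresses it too unevenly to provide a dependable baseline.
2. Apply 100 µL per well with 0.1% DMSO throughout, so solvent cannot explain differences. Test extracts, blank, vehicle and a reference agonist in triplicate.
3. Duplicate the layout with 10 µM CH-223191, because inhibition supports AhR involvement.
4. Stop after four hours at 37°C. Check attachment and parallel viability, since PBS loosens cells and supplies no nutrients.
5. Repeat key extracts in pure adult human serum, another low-background fluid, because cartons may change rank. Report each signal divided by its own fluid's vehicle mean.
6. Validate the baseline locally, as the supporting evidence is sparse and may not transfer to mouse cells. Compare vehicle in PBS, human serum and medium across several days, looking for low, steady readings that the antagonist hardly changes.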